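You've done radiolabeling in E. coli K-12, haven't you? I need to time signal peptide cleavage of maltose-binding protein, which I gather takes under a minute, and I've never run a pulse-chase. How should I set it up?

Use a very short pulse and stop each sample directly in TCA. Grow a Mal+ strain to an OD600 of about 0.4 in M9 glycerol without methionine, with 0.2% maltose to induce MBP. Working at 30°C helps slow cleavage.

Pulse with 20 to 50 µCi/mL 35S-methionine for 10 to 15 seconds, then add cold methionine to 5 mM. At 0, 10, 20, 40, 60 and 120 seconds, transfer 0.5 mL into an equal volume of ice-cold 10% TCA. Rehearse with someone calling times.

Pellet, wash with acetone, boil in buffered SDS, dilute into Triton buffer and immunoprecipitate. Resolve precursor (43 kDa) from mature MBP (41 kDa) on a long 10% gel, correcting for the signal peptide's methionines. Expect mostly mature protein even early, so mark the precursor with a sample pretreated for five minutes with 2 mM azide.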